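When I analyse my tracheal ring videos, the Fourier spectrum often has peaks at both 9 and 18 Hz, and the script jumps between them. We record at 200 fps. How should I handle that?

The beat frequency is most likely 9 Hz, with 18 Hz as its second harmonic. The effective and recovery strokes differ, so the intensity trace isn't sinusoidal, and the harmonic can be the taller peak. A script that picks the maximum will flip between them. Your 200 fps is ample for both.

Confirm this first on a few troublesome videos. Play them at 20 fps and count complete cycles of one tuft, or draw a kymograph across the ciliary tips. A full cycle takes about 22 frames at 9 Hz and 11 at 18 Hz. Then change the script as follows:

1. Use small regions on the ciliated edge and at least 2 to 5 seconds of video, which gives 0.5 to 0.2 Hz resolution.
2. Subtract each pixel's mean, apply a Hann window and calculate its power spectrum. Average the spectra within each region, because averaging intensities first can cancel signals that are out of phase.
3. Find the tallest peak between about 3 and 40 Hz, then look within 0.5 Hz of half that frequency. If there is a distinct peak well above the local noise, report the lower one. Three to five times background is a reasonable starting threshold to tune against your manual counts.
4. Report the median across regions for each ring, and flag ambiguous regions for review.

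The less likely explanation is two patches beating at different rates. A frequency map would show separate areas whose kymographs give different counts, and the ratio would rarely stay exactly two. In that case, shrink the regions and measure each patch separately.

If the script still jumps, use autocorrelation and take the lag of the first strong peak corresponding to a complete cycle, checking that it isn't a weaker half-cycle peak. Avoid simply capping the search at 15 Hz, since healthy cilia can reach 18 Hz when warm or stimulated, and you would hide real increases.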